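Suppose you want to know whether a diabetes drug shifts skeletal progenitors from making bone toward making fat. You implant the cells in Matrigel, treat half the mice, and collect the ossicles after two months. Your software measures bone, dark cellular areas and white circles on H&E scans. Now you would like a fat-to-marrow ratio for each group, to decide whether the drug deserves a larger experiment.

A white circle can be either extracted fat or surviving gel. Your ratio might therefore track how quickly Matrigel disappears. Before calculating anything, stain for perilipin, run Oil Red O on tissue you kept frozen, and include matching fat controls. Only perilipin-rimmed circles backed by lipid staining enter the numerator. Those lacking both are probably matrix. Then question your denominator, because inflammation looks dark and cellular too. Count those areas only once you have found sinusoids, megakaryocytes and mixed blood precursors, with progenitors confirmed by cytometry.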